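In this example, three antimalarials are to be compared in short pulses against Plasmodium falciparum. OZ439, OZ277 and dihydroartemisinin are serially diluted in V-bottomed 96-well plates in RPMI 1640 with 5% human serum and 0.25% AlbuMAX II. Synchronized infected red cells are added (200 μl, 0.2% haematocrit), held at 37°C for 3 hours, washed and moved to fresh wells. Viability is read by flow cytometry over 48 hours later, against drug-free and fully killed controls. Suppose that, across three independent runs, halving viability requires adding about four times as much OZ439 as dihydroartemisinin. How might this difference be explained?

Let's work out where the drug can go. OZ439 is very lipophilic, so plastic and cell membranes might remove it from the medium. To explain a fourfold difference, they would have to take about three quarters of it.

At 0.2% haematocrit, we have 0.4 μl of cells in 200 μl, so the cells would need to concentrate the drug roughly 1,500-fold over the medium. The wall offers roughly 1 to 2 cm² and quickly becomes coated with protein. Against those sinks, serum and AlbuMAX supply roughly 4 to 5 mg/ml of albumin, or about 70 μM, plus lipoproteins. That is a large excess of carrier over a nanomolar drug, and it is present throughout the serial dilution. Losing three quarters is therefore unlikely. A little drug on the walls could leach back and prolong the pulse, but moving the washed cells to fresh wells deals with that.

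Those carriers do bind OZ439, so keeping it in the medium doesn't mean that it is all free. This may contribute to the gap, but it is part of the drug's ordinary potency in serum-containing medium. We would only need free fractions to compare the drugs per unbound molecule.

Now we set the rates side by side. Both drugs need their peroxide bond activated by haem in the parasite, and damage has to accumulate within three hours. Dihydroartemisinin acts very quickly, whereas OZ439 has a shielded, more stable peroxide. A short pulse rewards fast activation and gives little credit for persistence.

We can read the result as a real difference in three-hour potency in this medium, most plausibly reflecting slower activation and damage accumulation by OZ439, with protein binding possibly contributing. We would expect the gap to narrow with longer pulses. It doesn't imply poorer performance in patients, where OZ439 persists for days and dihydroartemisinin has a half-life of about an hour.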